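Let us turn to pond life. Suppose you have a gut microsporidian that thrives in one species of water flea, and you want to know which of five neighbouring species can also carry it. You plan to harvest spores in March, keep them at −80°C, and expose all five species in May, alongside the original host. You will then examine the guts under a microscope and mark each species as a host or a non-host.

Each mark in your table comes from a meeting between an animal and a particular batch of spores, so it reflects the condition of both. In nematodes, Nematocida ausubeli spores kept for a month at −80°C can still infect essentially every Caenorhabditis elegans, yet miss Oscheius tipulae, a poor host that fresh spores do infect. Storage probably weakens them, although the observations come from separate assays, where host condition or effective dose could have differed.

That is nematode evidence, but it gives you reason to check your water fleas. Your original host might become heavily infected while a marginal host is wrongly crossed off.

So keep an infected culture alive, and purify spores on the day of exposure. Divide that preparation equally among replicate jars of every species. Include jars without spores, the original host and, above all, the least susceptible host you know. Trust the negatives only when that difficult host becomes infected too.

For May, plan on fresh spores, and retest any frozen-stock negative with them before you cross a species off.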